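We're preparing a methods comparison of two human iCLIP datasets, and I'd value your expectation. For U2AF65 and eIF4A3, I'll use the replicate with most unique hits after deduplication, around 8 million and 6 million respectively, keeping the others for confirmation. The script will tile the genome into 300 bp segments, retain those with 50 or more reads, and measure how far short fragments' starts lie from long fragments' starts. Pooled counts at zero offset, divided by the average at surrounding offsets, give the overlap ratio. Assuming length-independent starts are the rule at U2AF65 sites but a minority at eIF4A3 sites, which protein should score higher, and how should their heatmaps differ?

An iCLIP read start records where reverse transcription ended. If the enzyme stops at a fixed crosslink, short and long fragments share a start. If it reads through, the start marks an RNase cut and can move with fragment length. Starts can also vary with length when crosslinks are dispersed but fragment ends are constrained.

Deduplication is the first place where the shared-start signal could be lost. Collapsing by position alone would flatten genuine stacks, but iCLIP random barcodes preserve independent molecules. Barcode saturation should affect only the tallest stacks, too few to erase the contrast.

Tiling loses a few comparisons at boundaries, while the 50-read threshold leaves behind sparsely covered sites, including many intronic U2AF65 sites. Pooling then favours abundant RNAs, potentially including noncoding background. Reversing the ranking would require those segments to dominate and behave unlike each protein's usual sites. Nothing given suggests that, and millions of clustered reads should retain many genuine sites. The modest depth difference largely cancels in the final ratio.

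U2AF65 should therefore score higher, with a ratio clearly above one and a heatmap showing a narrow vertical stripe at zero offset when fragment lengths form the rows. eIF4A3 should score nearer one, possibly below it, with a broader, slanting band in which progressively shorter fragments start further downstream of the long ones. The shift would be roughly half the length difference for centred fragments, or the full difference for shared ends. Its length-independent minority may leave a faint stripe at zero.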